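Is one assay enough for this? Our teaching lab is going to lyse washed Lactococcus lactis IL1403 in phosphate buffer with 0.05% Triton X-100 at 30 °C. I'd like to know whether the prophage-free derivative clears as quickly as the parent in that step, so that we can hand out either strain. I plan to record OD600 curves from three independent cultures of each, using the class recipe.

A lysis curve describes cells under the conditions in which they were measured. Triton does hide the faster lysis that prophage-free IL1403 shows in plain buffer at 37 °C, which matters for claims about autolysis generally. Your question concerns only the Triton step, so your assay is the right one.

Subtract blanks, calculate percentage lysis as 100 × (1 − ODt/OD0), and compare the strains against the spread among cultures. If they agree, as expected, record that they lyse alike in 0.05% Triton at 30 °C and hand out either.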